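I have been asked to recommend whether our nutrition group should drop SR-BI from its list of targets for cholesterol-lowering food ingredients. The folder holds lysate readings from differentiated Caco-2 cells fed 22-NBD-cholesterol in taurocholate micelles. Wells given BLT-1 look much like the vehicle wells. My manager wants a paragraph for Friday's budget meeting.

Dropping the target would assume that this assay could have detected it, and I doubt that. In this system, NBD fluorescence can stay at vehicle level under a BLT-1 treatment that removes over 60% of 21-methylpyrenyl-cholesterol uptake. These readings therefore fit even a large role for SR-BI, and repeating them would settle nothing.

My recommendation is to defer until we have changed the tracer. I will request both probes at 5 µM in 5 mM taurocholate micelles, each with and without 10 µM BLT-1. If only pyrene falls, that supports keeping SR-BI. If both fall, I need to see whether the effect persists without the receptor. If neither does, I will check the compound and receptor expression.

I must also avoid describing NBD as simply passive. High doses of ezetimibe can reduce its uptake in Caco-2 cells, as can deleting SR-BI in mouse macrophages. That label must wait for carrier, ezetimibe and SR-BI or NPC1L1 knockdown tests. My paragraph will say that findings are sparse and vary between laboratories, so our own pilot should guide the budget.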